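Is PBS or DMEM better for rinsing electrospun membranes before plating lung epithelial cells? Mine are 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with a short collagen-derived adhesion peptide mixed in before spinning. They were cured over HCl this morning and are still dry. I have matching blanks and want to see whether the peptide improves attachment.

Neither should go first. Your peptide can still diffuse out of the cured fibers, and either rinse would start removing it until cells fared no better than on your blanks.

Begin by placing all the dry membranes, blanks included, in room-temperature 1 M NaOH for 12 hours. Take care, as it causes burns. That soak makes the peptide stay without any coupling reagent. Only then rinse with DMEM, repeating until the pH settles at that of unused medium. Retention for weeks has not been demonstrated, so track a fluorescent version if you culture that long.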